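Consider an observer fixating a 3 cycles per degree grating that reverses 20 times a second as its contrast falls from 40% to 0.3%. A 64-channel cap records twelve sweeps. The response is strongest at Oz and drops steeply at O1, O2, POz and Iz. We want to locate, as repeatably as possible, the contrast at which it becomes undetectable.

Each electrode sums response, shared posterior background B and independent noise. Write Oz = S + B + e, and its neighbors' mean as aS + B + ē, with a < 1.

Whole-head referencing barely removes B, which most electrodes lack. Instead, subtract the five-site mean, Oz included:

Oz′ = 0.8[(1 − a)S + e − ē].

This approximate Laplacian eliminates B. Signal relative to noise improves roughly when (1 − a)/SD(e − ē) > 1/SD(B + e). Thus, with a compact response and dominant shared noise, amplitude falls while z-scores rise, which can steady thresholds.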